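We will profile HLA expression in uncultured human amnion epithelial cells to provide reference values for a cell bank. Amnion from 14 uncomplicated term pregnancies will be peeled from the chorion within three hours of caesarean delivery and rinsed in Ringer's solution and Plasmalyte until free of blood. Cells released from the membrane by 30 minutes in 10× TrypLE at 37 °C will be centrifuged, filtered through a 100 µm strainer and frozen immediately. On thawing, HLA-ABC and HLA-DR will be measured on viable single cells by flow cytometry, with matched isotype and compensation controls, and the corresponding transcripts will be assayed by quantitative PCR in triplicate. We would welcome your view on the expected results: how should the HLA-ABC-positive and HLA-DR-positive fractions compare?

The HLA-ABC-positive fraction should clearly exceed the HLA-DR-positive fraction, which should lie at or near the isotype background. Term amnion epithelial cells carry classical class I molecules at low to moderate density, so the exact positive percentage will vary with donor and gating. They do not normally express class II, and these cells come from uncomplicated pregnancies without culture or cytokine stimulation. Quantitative PCR should agree, with class I transcripts readily detected and HLA-DR transcripts scarce.

Stromal cells from the deeper amnion could distort the reference values if they formed a substantial share of the isolate, but that is unlikely here. They are embedded in collagen beneath the basement membrane and compact layer, and releasing them in quantity normally requires collagenase. Thirty minutes in TrypLE mainly detaches the exposed epithelium, while peeling and rinsing remove most chorion and blood. A few percent of carryover could shift the fractions by only a few points.

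The design is suitable for providing reference values for the banked cells, reported as medians and ranges across the 14 donors.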